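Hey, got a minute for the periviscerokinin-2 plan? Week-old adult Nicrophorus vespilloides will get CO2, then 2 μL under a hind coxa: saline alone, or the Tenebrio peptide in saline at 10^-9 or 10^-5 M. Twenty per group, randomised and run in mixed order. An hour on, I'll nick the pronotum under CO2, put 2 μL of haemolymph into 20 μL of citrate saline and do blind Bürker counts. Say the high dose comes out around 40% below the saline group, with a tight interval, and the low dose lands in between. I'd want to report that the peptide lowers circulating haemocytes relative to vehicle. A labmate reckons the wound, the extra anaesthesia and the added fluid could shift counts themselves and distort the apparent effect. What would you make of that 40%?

Let's draw the three groups and write under each what happens to it: two doses of CO2, one injection wound, 2 μL of fluid and one nick. Your labmate is right that these can shift counts. If we allow a beetle roughly 20 to 40 μL of haemolymph, the injection alone dilutes it by 5 to 10%. But the saline group gets all of this too, in mixed order, so it is already in our baseline and cannot by itself open a 40% gap.

Now we ask what a Bürker chamber assumes. It was developed for anticoagulated mammalian blood, whose cells stay separate and suspended. Beetle haemocytes are sticky and the haemolymph clots quickly, but prompt elevenfold dilution into citrate largely restores the property we need. To fool us, the peptide would have to cause an extra two-fifths of the cells to be lost after collection. That is unlikely with prompt mixing, and clumping on that scale should be conspicuous in the chamber.

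Blood counts also rely on a fairly steady circulating volume. Insects are more variable, and periviscerokinins can affect fluid secretion by the Malpighian tubules, so this is something saline would not control for. However, a 40% fall by dilution alone needs the volume to rise by about 67%, or roughly 13 to 27 μL, within an hour. Altered excretion might contribute a little, but is very unlikely to supply that much.

So we can take the 40% as a real peptide effect, with the intermediate low dose supporting dose dependence. You can report that Tenebrio periviscerokinin-2, injected at 10^-5 M, lowered circulating haemocyte concentration by about 40% relative to vehicle at one hour. The counts don't tell us whether the cells attached to tissues or died. An uninjected group would measure the procedure's own effect, but your claim doesn't need one.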